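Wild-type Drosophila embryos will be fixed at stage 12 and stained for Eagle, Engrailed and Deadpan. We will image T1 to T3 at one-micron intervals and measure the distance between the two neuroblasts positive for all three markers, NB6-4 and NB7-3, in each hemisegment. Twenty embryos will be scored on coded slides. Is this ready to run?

Death of these cells is the obvious worry, but it comes around stages 13 to 15, after your fixation.

Naming cells by markers also fails if an unlisted population meets the same rule, as when OX40-Cre, meant for mouse T cells, deletes genes in skin too. Your thoracic hemisegments do have five Eagle-positive neuroblasts, against the abdomen's four. The extra, Msh-positive cell, provisionally NB3-4, takes the expected place of NB3-3, its Msh-negative lateral neighbour. But both lack Engrailed, so neither can enter your measurements. Proceed as drafted.

1. Select stage 12 embryos and stain with your three antibodies.
2. Locate the posterior, triple-positive pair in each hemisegment.
3. Measure between their nuclear centres.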